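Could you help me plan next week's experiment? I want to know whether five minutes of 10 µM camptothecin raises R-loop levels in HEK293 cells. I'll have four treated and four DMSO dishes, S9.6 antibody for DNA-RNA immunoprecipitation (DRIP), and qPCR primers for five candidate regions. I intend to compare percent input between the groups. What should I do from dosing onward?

Build your schedule around a 15-minute drug-free recovery before lysis. It is tempting to stop such a short treatment by lysing instantly, but at selected gain loci this leaves transient gains undetectable and makes persistent ones smaller. You could wrongly conclude that a region doesn't respond.

1. Warm drug-free medium to 37°C, and stagger your dishes so that each can be timed accurately.
2. Add 10 µM camptothecin or matched DMSO for five minutes.
3. Aspirate, wash with PBS and add the warm medium.
4. Return each dish to the incubator for 15 minutes, including every DMSO dish.
5. Lyse in buffer containing 0.5% SDS and 62.5 µg/ml proteinase K.
6. Extract gently, fragment the DNA, reserve input and immunoprecipitate with S9.6. Include a spike-in and RNase H-treated aliquots.
7. Run qPCR on your five regions and a negative locus. Compare treated with vehicle percent input, counting only gains that RNase H removes.

Camptothecin traps topoisomerase I on nicked DNA. SDS makes those nicks permanent, whereas time without the drug lets them reseal. The open nicks probably destabilize neighboring hybrids during extraction, although that connection hasn't been established.

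The wait also affects what you can claim. Hybrids may form or lengthen during it, so your fold changes could differ from those present when the pulse ended. If you later need to show that a gain was already there, use R-ChIP: take cells expressing catalytically inactive RNase H1 and crosslink them immediately with 1% formaldehyde for 15 minutes at room temperature. Its magnitudes cannot be compared directly with DRIP values.

For next week, give all eight dishes the same recovery, and report the results as enrichment after a five-minute pulse and a 15-minute washout.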